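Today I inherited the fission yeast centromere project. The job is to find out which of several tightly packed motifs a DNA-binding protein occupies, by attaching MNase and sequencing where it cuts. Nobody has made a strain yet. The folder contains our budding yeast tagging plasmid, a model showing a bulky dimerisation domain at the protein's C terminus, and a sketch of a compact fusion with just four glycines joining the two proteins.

I need to know where the enzyme would start from. That dimerisation domain could hold the C terminus clear of DNA, and four glycines might never bridge the gap. I could get a healthy strain with a blank map. If the end proves to be flexible instead, trimming would hardly narrow the cuts.

So I will retain the plasmid's roughly 33-residue linker, with all three FLAG repeats and its cloning residues, ahead of MNase 83–231. I will also examine the N terminus, since switching ends is my better chance of changing the pattern. The compact design gets made only alongside the long one.

Before deriving anything, I want calcium-dependent cutting compared with free nuclear MNase. Then I will sample over 10–60 seconds, scale end counts by genome size over mapped fragments, and subtract the similarly scaled control. Oriented isolated motifs and single-motif mutants will guide my reading of the cluster.

The evidence is thin and comes from budding yeast, so I must check timing and linker behaviour in this organism myself.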